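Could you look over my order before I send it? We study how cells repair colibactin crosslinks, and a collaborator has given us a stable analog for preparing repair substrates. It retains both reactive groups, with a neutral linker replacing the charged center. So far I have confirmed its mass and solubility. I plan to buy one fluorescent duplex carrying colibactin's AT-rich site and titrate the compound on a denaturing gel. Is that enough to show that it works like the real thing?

Order GC-substituted duplexes too, because the native site may be among this analog's worst substrates. The charged center is thought both to favor the electronegative AT-rich minor groove and to clash with guanine amino groups. Losing it could therefore reverse the preference, even with both reactive groups intact.

Give each duplex one candidate site, and make single and double GC substitutions at central, reacting and flanking positions. Have your collaborator run the same panel against natural colibactin, including an isogenic nonproducer control if bacteria supply it. Choose each agent's exposure so that its best substrate remains unsaturated. Divide crosslinked intensity by crosslinked plus uncrosslinked intensity, then rank duplexes within each agent.

Locate the reacting bases by heat depurination, piperidine cleavage and fragment analysis, including samples without crosslink bands. Check the intact adduct mass, although it cannot distinguish isomers.

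Use the analog only if rankings and reaction sites agree, including at sites colibactin rejects. Evidence for reversal is thin, and pH or cyclized forms may contribute, so match conditions where you can.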